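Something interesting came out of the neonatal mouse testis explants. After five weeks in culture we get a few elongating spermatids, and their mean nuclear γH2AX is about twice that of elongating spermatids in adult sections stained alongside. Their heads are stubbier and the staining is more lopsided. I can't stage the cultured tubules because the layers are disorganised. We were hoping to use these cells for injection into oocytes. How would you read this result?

My best bet is that the cultured spermatids are delayed or stalled in chromatin remodelling. γH2AX normally peaks around steps 9 to 12, so stubbier, brighter heads could simply be less advanced than your adult comparison. Twice the mean does not establish extra damage.

I would separate the possibilities like this:

- For a step mismatch, classify individual cells by PNA acrosome shape, which needs no tubule staging, and add TNP1 and PRM2. If the difference disappears between matched cells, try sampling a week later.
- Abnormal remodelling would also fit the lopsided signal. Look for uneven DAPI condensation, retained histones and weak PRM2 despite advanced acrosomes. If present, check that cultures stay at 34 °C and try smaller explants for better oxygenation.
- Lopsided signal could instead be antibody cross-reacting with the acrosome, though this is unconfirmed and not always seen. Check whether γH2AX follows PNA in single confocal planes. If so, remeasure both groups excluding the acrosome and a small margin, since different head shapes could skew the means.
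- Persistent breaks or degeneration are likelier if late, PRM2-positive cells remain γH2AX and TUNEL positive. Match the adult controls, since normal elongation also produces TUNEL signal.

Fix both tissues identically, and use independent cultures as replicates.

Explant-derived spermatids have produced live mice, so injection remains reasonable, but staining cannot certify the cells you inject. Pilot the most condensed, regular heads against comparable adult testicular spermatids, with the same artificial activation, and score pronuclei and blastocysts. If elongation is consistently abnormal, try round spermatid injection with activation.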